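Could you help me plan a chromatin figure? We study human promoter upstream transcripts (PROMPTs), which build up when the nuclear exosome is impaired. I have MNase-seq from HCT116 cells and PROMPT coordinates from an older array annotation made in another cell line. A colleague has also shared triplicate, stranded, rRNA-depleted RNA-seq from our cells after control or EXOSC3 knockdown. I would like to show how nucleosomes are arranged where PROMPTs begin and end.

First establish which listed regions respond to exosome loss in your cells. An average includes every entry, so a minority of stable RNAs with pronounced chromatin features could give PROMPTs a shape they lack.

1. Check that the knockdown worked and that the RNA and chromatin cultures were grown alike. Express each strand's coverage per ten million mapped reads, then average the triplicates.

2. Calculate (knockdown + 1)/(control + 1) at every nucleotide. Confirm entries that stay around twofold or higher. This threshold is borrowed from yeast and knockdowns are partial, so repeat the analysis at 1.5 and 2.5.

3. If you can, call responsive regions afresh with a hidden Markov model that favours long runs of elevated ratio. Exclude snRNAs, snoRNAs, rRNAs and artefacts of the knockdown. Join same-strand fragments, starting with a 450 bp gap and refining it by RT-PCR. Discard calls shorter than 100 nucleotides or in the bottom third of nonzero knockdown coverage. Match to the old list where overlap reaches 25% of either length.

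4. Compare coverage and fold change in the confirmed and unconfirmed groups. Well-covered regions that barely respond are doubtful PROMPTs. Faint ones remain undecided.

5. Draw separate occupancy curves for the whole list, the confirmed group and the unconfirmed group, using unscaled 500 bp windows around each end. Add coding genes and stable noncoding RNAs. This comparison matters most, because it reveals which entries supply each feature.

6. Base your description on the confirmed curve, and leave out features concentrated in unconfirmed regions. For those that persist, examine MNase bias and adjacent genes, especially the promoter beside each PROMPT.

7. Compare your boundaries with independently mapped RNA ends, and repeat in a second line if possible.

Scattered termination can smear real depletion, so describe a flat curve as showing no well-defined 3′ depleted region. Avoid labelling the nonresponders stable, since other nucleases may degrade them.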